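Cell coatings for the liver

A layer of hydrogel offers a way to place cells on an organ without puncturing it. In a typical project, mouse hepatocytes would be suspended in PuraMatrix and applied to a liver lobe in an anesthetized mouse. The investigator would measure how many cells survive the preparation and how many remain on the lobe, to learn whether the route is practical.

Resist correcting the peptide's acidity by habit. With rat fetal membrane stromal cells, prior NaOH neutralization raises death within ten minutes, and other cells cannot be presumed safe. On rat hearts, a cell-sparing, sonicated neutral preparation is almost gone in an hour, while acidic gel holds and keeps cells alive. The starting formulation is thus unneutralized peptide in sucrose, freshly combined with cells in Hanks' balanced salt solution to 0.8–1.0%. Since both cell and organ differ here, proceed only after dead-cell staining matches saline at ten and sixty minutes and labeled hepatocytes remain on the living lobe at one hour.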